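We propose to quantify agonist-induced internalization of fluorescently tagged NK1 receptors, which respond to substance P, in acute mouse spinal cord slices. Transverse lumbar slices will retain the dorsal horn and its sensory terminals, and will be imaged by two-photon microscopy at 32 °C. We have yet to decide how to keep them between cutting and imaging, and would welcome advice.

Reviewer's comment: Your sample stores the very signal you intend to apply. When a preparation's own supply is already acting, adding more can make that input look unimportant. A shortened DNA-unwinding enzyme, for instance, can seem not to need ATP, probably because it carries bound fuel through purification.

Your supply is the substance P in sensory terminals. I suspect that cutting could release it, drawing receptors inside early and making you underestimate the agonist's effect.

I recommend recovery in a reversible antagonist, removed only at imaging. For the neurotensin receptor NTSR1 in midbrain, slices held in 1 μM SR48692 respond clearly to 10 μM PD149163 after a drug-free baseline, despite any carryover. Pilot the equivalent with an NK1 antagonist and a high agonist dose, alongside ordinary recovery. Protection should give sharper membrane labelling and a larger rise in puncta. It needs validating for each receptor, since delta opioid receptors instead require electrical activity to be suppressed. If labelling is good but the response slow, lengthen the washout.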